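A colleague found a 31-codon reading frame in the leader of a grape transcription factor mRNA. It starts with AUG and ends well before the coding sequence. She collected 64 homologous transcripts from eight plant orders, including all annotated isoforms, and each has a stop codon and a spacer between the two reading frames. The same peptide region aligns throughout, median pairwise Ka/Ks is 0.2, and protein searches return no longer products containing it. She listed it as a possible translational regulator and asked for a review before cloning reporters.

The telling detail is that the two reading frames remain separate in every transcript. Extra care is needed when some homologs join an upstream ORF to the main protein. It might then be a misannotated N-terminus, although true regulators can also appear joined in about a quarter of transcripts. One would then judge the fused fraction against known regulators before discarding anything.

Her collection contains no joined forms, and the protein searches agree, so there is nothing of that kind to resolve. Conservation across eight orders and a low Ka/Ks support her listing, and cloning can go ahead.

She should compare the native leader with a version whose conserved region is frameshifted, with the frame restored before the stop codon. For each construct, she should divide reporter activity by that of a co-transfected control, and then by normalized reporter mRNA. Greater translation from the mutant would support repression that depends on the sequence. Equal translation would leave the matter open, because the peptide may act only under particular conditions.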